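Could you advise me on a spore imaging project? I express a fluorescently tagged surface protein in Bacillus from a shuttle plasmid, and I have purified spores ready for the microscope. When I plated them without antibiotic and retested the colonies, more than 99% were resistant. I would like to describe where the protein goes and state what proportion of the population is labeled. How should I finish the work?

Measure the proportion by microscopy, because resistance only establishes marker carriage. Plasmid strains can give plenty of nonfluorescent spores even at your retention level. Keep yours for a first look at location, and integrate one copy, with its native promoter and ribosome binding site, at a neutral locus. Expect weaker signal but labeling above 90%, a guide based only on exosporium proteins in one species. In independent batches, choose a few hundred spores by brightfield, score them against untagged controls, and report p = fluorescent/total with standard error sqrt(p(1 − p)/total).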